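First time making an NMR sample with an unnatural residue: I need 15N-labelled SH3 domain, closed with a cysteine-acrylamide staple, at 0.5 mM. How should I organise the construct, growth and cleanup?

I'd use amber suppression in BL21(DE3), growing in 15N minimal medium with unlabelled acrylamide amino acid. A 500 µL sample needs about 2 mg of SH3, so aim for 5 mg from 2 L, after a 50 mL unlabelled trial with and without the amino acid.

Place the amber codon and cysteine at neighbouring surface positions in the structure, away from the binding groove, and replace other exposed cysteines. Start tag-free, ending with TAA, because His tagging with nickel purification may give dimers and oligomers with acrylamido-phenylalanine, even at good sites. Supply the matching synthetase and tRNA on a compatible plasmid.

Grow in M9 with 1 g/L 15N ammonium chloride, 4 g/L glucose and trace metals. Use glycerol instead if the synthetase is arabinose-induced, since glucose represses it. At OD600 0.6, add 1 to 2 mM amino acid, then induce both plasmids overnight at 20 to 25 °C.

Purify by ion exchange, chosen from your domain's pI, without DTT, mercaptoethanol or TCEP, which all attack acrylamides. Check fractions for truncated chains and dimers by SDS-PAGE. If purification is difficult, compare a C-terminal His tag, which lets truncated chains wash through nickel. Incubate at 20 µM, pH 8.5 and 30 °C overnight to encourage closure. Stapling doesn't change the mass, so check for remaining free cysteine by denaturing iodoacetamide treatment and LC-MS.

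Finish by gel filtration into 20 mM phosphate, 50 mM NaCl, pH 6.5, concentrate the monomer, and add 5% D2O. If yield is poor, a Shigemi tube needs only 300 µL. Expect no HSQC peak from the unlabelled residue.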